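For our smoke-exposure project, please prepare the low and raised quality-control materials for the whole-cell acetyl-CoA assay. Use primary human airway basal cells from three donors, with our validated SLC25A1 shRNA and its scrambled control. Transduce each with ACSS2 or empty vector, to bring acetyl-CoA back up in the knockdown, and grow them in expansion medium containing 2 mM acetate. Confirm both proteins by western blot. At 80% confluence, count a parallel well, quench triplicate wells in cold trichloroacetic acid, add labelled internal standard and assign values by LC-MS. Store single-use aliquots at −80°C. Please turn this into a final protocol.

I need these materials to be reliably different in acetyl-CoA, and the acetate worries me most. It is there to feed the added ACSS2, but it also feeds the cells' own ACSS2, which bypasses the citrate export that the knockdown blocks. At 2 mM, well above ordinary plasma levels, it could rescue the empty-vector knockdown too. Mitochondrial ACSS1 may use it as well. My intended low material could then sit close to the raised one while both western blots looked perfect.

Even without acetate, I am unsure how far the total will fall. SLC25A1 knockdown mainly restricts cytosolic supply, whereas a whole-cell extract includes the mitochondrial pool, which may hold steady or rise. The separation therefore has to be measured before I commit all three donors.

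The other components trouble me less. Trichloroacetic acid precipitates protein, so it also stops the enzymes that would consume acetyl-CoA, and the thioester keeps reasonably well in cold acid. The labelled standard corrects for subsequent losses and ion suppression. Transduction may slow growth, but the matched vectors and parallel cell counts account for that, and donor differences are tolerable because each lot receives its own assigned value.

I will transduce as planned, but give 2 mM acetate only to the ACSS2 cultures and scrambled controls, growing the empty-vector knockdown in medium without added acetate as the low material. I will take one donor through first, confirming both proteins, counting a parallel well at 80% confluence, quenching triplicates in cold trichloroacetic acid, adding internal standard and assigning values by LC-MS. If low and raised differ by at least twofold, I will process the other donors. Otherwise, I will make the low level by diluting extract in quench solution containing the same concentration of standard. All lots will be stored as single-use aliquots at −80°C.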